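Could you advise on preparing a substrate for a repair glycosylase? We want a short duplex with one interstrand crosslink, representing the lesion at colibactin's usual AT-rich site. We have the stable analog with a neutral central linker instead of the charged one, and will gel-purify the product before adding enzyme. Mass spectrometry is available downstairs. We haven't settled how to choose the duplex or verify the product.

Leftover compound attacking the enzyme is the familiar fear, but your purification removes it.

The harder issue is that you're relying on a reagent to place itself after one of its placement features has gone. If a feature both welcomes the native site and turns others away, its absence can make the native site worse than those once refused.

Here the positive centre probably provides attraction to the AT-rich groove and a clash with guanine amino groups. You could recover very little, or purify a link from an unintended GC-centred site and take its repair for that of the natural lesion.

An analog can keep all its reactive groups and still have the opposite sequence preference. This one barely crosslinks the native site while reacting well at GC centres, although the evidence is limited and pH may contribute.

Start small, with duplexes containing a single candidate site: the native one, plus versions with one or two central GC pairs. Compare crosslinked fractions at an exposure that doesn't saturate the best. Locate the reacting bases by heat depurination, piperidine cleavage and fragment analysis, and check the intact duplex's added mass, which won't distinguish isomers. If only a GC-centred duplex gives enough, describe it as an analog crosslink in that context. For claims about repair at colibactin's own site, use the native duplex crosslinked by the natural product.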